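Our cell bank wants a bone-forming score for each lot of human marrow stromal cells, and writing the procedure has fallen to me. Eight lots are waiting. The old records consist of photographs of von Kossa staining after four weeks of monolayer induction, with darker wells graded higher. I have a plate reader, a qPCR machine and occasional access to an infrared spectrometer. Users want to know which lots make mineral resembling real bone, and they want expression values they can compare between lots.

Most banks would induce with 10 mM β-glycerophosphate and reward the darkest well, which risks rewarding precipitation. A lot rich in alkaline phosphatase frees more phosphate, and an excess can produce heavier but poorer deposits. The supply also shifts with culture age and each medium change, pulling phosphate-sensitive genes along with it. I can't score lots fairly while each sets its own dose.

My draft procedure therefore replaces that ingredient with a fixed 3 mM of sodium phosphate.

1. I titrate 0.3 M dibasic sodium phosphate with 0.3 M monobasic to pH 7.4, expecting about a 4:1 mixture, and pass it through a sterilizing filter.
2. Each week I make low-glucose DMEM containing 10% serum, 1% of that stock, 20 mM HEPES, 50 µM ascorbate-2-phosphate and 100 nM dexamethasone.
3. Once the lots are confluent on gelatin-coated plastic, I feed them this twice weekly for 28 days. Parallel RNA wells get induction medium lacking the stock.
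4. I keep phosphate buffers away from the harvest, washing and fixing in Tris-buffered saline. The scraped layers spend 48 hours in 1 M HCl at 37 °C before centrifugation.
5. On the plate reader, I determine calcium using o-cresolphthalein complexone and phosphate using malachite green.

Each certificate will list the two amounts and the molar ratio of calcium to phosphate. A result near 1.63 is consistent with bone, while one approaching 1 gets flagged as likely precipitate. I won't let a convincing infrared spectrum or high osteocalcin clear that flag, since neither establishes good mineral. The ratio is only a screen, because it includes ions held by protein. Phase identification would have to go out for X-ray diffraction.

What I expect to gain is steadier exposure, as there is no clear evidence of better mineral than with 3 mM β-glycerophosphate. Reports from other labs also disagree. Before adopting the procedure, I will check spent-medium phosphate and mineral ratios in a few lots with our serum.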